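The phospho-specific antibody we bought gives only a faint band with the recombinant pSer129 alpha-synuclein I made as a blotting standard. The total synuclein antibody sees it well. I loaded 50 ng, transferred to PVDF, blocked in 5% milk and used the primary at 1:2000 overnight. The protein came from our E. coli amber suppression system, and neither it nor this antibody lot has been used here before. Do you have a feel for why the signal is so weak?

My first suspicion is that little of your standard is phosphorylated. E. coli can remove the phosphate or insert another amino acid at TAG, and the total antibody would see either product. Truncation at 129 is also easy to miss on a gel.

Intact mass is the quickest check: expect 80 Da above wild type. Alternatively, run a Phos-tag gel with and without lambda phosphatase.

- If phosphorylation is low, use a serB knockout host, add phosphatase inhibitors at lysis and enrich by anion exchange. Phosphorylating wild-type protein with PLK2 or PLK3 is a good fallback.
- If the protein is fine, suspect the blotting conditions. Milk can interfere with phospho-specific antibodies, so try 3 to 5% BSA in TBST, with primary at 1:500 to 1:1000. Synuclein also washes off membranes readily, so fix with 0.4% paraformaldehyde for 30 minutes before blocking, and use 0.2 µm PVDF.
- If it's still faint, suspect the antibody lot. Test a commercial pSer129 standard or known positive lysate, and request a replacement if that is weak too.

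For the next blot, load 10, 50 and 200 ng beside that positive control and unmodified synuclein, on duplicate strips blocked in milk or BSA. A well-phosphorylated 50 ng should be easy to see, so a strong control beside a faint standard points to your protein.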